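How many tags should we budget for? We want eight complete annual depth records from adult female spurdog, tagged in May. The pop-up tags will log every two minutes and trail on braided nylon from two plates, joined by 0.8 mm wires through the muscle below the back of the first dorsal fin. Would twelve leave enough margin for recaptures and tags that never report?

**Best answer:** Spares cover losses that strike at random, but all twelve of your animals will share one feature, a slender anchor under continuous load in a yielding material. Such anchors tend to creep, and identical ones tend to give way at similar ages. Extra replicates then buy more records with the same piece missing.

Wires in that thin spurdog muscle gradually travel outward, presumably because the tag keeps pulling, and the harness can come away at around six to seven months. With a May start, you risk having little beyond December, whether you buy twelve tags or twenty.

Change the placement before settling the number. For a year's retention, the front wire should pass through the cartilage at the base of the first dorsal spine. Support for this comes from few animals, so keep your spares. Locate the cartilage in a carcass of matching size and confirm clearance from the hard spine and the backbone. On each shark, set the front plate holes over the spine's base, push the front needle through the cartilage, and pass the rear needle parallel through the muscle.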